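A hasty reader, seeing a drug response vanish when the kinase BRAF is mutated to prevent pairing, concludes that the response needs pairs. Yet the mutation also weakens binding of some inhibitors, probably because the pairing surface and drug pocket are coupled. Less drug may simply be bound.

Likewise, depleting Sec22b to block one delivery route in dendritic cells can also strip out a class of endosomes, possibly by misrouting. Those help present antigen too, so the route may get undue credit. Both tools remove more than their users intend.

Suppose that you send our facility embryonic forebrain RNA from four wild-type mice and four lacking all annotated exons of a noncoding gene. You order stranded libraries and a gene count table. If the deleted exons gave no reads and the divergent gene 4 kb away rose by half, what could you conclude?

Your deletion, like those tools, may have a second casualty: transcription stop signals on either strand. An unannotated antisense RNA could keep its promoter, lose its end and continue into the divergent gene. Its reads would pass for derepression, and empty exons say nothing about surviving promoters. How often this happens is unknown.

The table therefore shows only that this allele changes the count. Before claiming regulation, ask us for uniquely mapped coverage by strand through both flanking genes in both genotypes. We'll compare reads between the breakpoint and the neighbour, per kilobase per million mapped reads, to judge whether an extension could supply the gain. If adequate coverage shows none, readthrough is unlikely. If one appears, confirm it by strand-specific RT-PCR and leave normal function open.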